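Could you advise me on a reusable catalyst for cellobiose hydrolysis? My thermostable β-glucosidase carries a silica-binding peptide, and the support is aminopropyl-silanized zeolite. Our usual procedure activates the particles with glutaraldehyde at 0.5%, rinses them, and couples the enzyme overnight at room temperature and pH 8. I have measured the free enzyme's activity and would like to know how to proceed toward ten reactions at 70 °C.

Go ahead with your usual procedure. Concentrations near 10% can be needed when a tagged enzyme is briefly crosslinked in the cold on bare zeolite, where retention depends on proteins linking to each other. Your aminopropyl surface supplies amines, so glutaraldehyde can anchor the enzyme directly to the support, and that reason for raising the dose is absent.

Activate at 0.5%, rinse and couple overnight. Wash away uncoupled protein, confirm retention on an aliquot with an eluent, and assay the particles. Then run your ten reactions, expressing each rate relative to the first.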